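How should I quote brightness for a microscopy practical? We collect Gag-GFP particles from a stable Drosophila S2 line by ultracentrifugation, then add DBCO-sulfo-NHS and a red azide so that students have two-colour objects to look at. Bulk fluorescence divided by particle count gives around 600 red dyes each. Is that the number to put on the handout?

First check whether co-pelleted extracellular vesicles own that signal. Despite sharing a source, they can take nearly all the label while Gag particles stay dim. This is known for HEK293 preparations, so test it for S2.

Calculate the vesicle fraction, f = 1 − green particles/all particles. Identically label vesicles from a matched, Gag-free mock culture at the same vesicle concentration. If they approach 600/f dyes each after subtracting a no-DBCO blank, vesicles suffice to explain your reading. Before class, count how many green spots have a red partner within 200 nm, and compare their red brightness with that of red-only spots.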